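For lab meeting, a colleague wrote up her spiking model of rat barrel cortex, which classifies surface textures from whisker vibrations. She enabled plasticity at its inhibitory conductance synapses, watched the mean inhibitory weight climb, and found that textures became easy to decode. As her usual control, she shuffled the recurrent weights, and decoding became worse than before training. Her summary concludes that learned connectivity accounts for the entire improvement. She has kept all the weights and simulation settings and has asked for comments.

The conclusion does not yet follow. Taken literally, this control credits connectivity with more than the whole gain, which is a warning that shuffling harmed the network. Inhibitory learning gives the most excited cells the most inhibition, and scattering the weights can leave those cells unchecked. Learning also raised inhibition overall, which may have improved decoding just by keeping activity irregular and asynchronous.

The missing comparison is a never-trained random network with the same final balance. Such a network can perform almost as well as a trained one, even when the shuffled version fails.

To build it, first compute g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|) for the initial and trained models. Each side multiplies the mean peak conductance, weights included, by the decay time and the distance from rest to the reversal potential. Then generate weights from the initial distribution and multiply the inhibitory ones by g_trained/g_initial. Do not sample the learned values, as that recreates the shuffle. Leave the whisker inputs alone and turn learning off. Had excitation changed much, matching each connection type's mean would be worth considering.

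Next, confirm that stimulus-driven activity resembles the trained model's in rate, interval variability, pairwise correlation, and variance captured by the top principal components. Look for roughly under 20 Hz, coefficients of variation between 0.8 and 1.5, and mean correlations below 0.05. If the regimes disagree, tune g on these measures, without consulting accuracy. Examine a shuffle made within connection types in the same way.

Finally, freeze all four networks, give each a newly trained readout, and report F = (trained − matched) / (trained − initial) on held-out trials, with intervals over seeds. A small F means that balance is enough here, whereas a reliable trained advantage under similar dynamics favors learned structure. Easy tasks can conceal that advantage, so please test finer textures too.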